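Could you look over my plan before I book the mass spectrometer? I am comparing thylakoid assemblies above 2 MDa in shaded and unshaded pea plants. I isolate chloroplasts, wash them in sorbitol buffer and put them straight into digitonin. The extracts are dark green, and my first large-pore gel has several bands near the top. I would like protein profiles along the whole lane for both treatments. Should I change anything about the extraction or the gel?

Keep your digitonin extraction. The time to abandon it is when chloroplasts have been cross-linked with a reagent such as DSBU before solubilization. They then resist mild detergents, and SDS is needed to release the covalently linked assemblies. Yours go directly from the wash into detergent, so that obstacle is absent, and SDS would simply dissociate your complexes.

Match the samples by chlorophyll and solubilize them on ice at the same digitonin ratio. Spin out insoluble material, add Coomassie loading solution, and run the large-pore gel with the standard blue cathode buffer. Put shaded and unshaded samples side by side, using independent preparations as replicates.

Slice all lanes identically, digest the slices and build an iBAQ profile for every protein. Confirm that subunits of familiar complexes peak together before you compare the region above 2 MDa. Report masses as apparent, and regard any unexpected comigration as a candidate association that needs further evidence.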